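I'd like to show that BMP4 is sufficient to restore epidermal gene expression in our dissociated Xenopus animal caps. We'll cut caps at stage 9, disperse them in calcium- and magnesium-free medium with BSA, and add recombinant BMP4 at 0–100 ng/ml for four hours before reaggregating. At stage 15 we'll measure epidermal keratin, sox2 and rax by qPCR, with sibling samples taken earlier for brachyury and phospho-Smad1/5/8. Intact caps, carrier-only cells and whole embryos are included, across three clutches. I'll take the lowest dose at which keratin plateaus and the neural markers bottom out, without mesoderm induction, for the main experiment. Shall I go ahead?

Removing calcium and magnesium loosens the cells and lets endogenous BMP wash away, but what else does it do? Dissociation can activate MAP kinase, which opposes Smad1, so these cells may need more BMP4 than intact tissue would. That could shift the dose curve, but the dose is being chosen for this same preparation. BMP receptors do not depend on cadherin contacts to bind ligand, and the phospho-Smad samples will show whether the signal gets through.

Four hours without divalent cations also stresses cells. Could selective loss masquerade as a change of fate? Carrier-only cells undergo the same treatment, and general deterioration would not raise keratin toward intact-cap levels while lowering sox2 and rax. Requiring markers to move in opposite directions protects the interpretation.

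BSA limits the loss of BMP4 to plastic, though it can also bind proteins or carry trace activities of its own. It is present at zero dose, so any substantial epidermalizing effect would appear as a failure of those cells to become neural. Residual adsorption would alter the effective concentration without undermining sufficiency.

BMP4 has a second activity that matters more, since high doses can induce ventral mesoderm, which could then signal to neighboring cells. Brachyury measured only at stage 15 might miss a transient response, but the earlier siblings address that, and the selection rule excludes such doses.

Does reaggregation restore epidermis by itself? Renewed contact lets endogenous BMP accumulate again, and after a brief dispersal that could erase the contrast. Four hours from stage 9 should carry the cells into gastrulation, long enough to favor neural fate, and the carrier-only aggregates test precisely this. Whole embryos supply the staging that aggregates cannot, while three clutches show whether the chosen dose survives differences in egg quality.

Each side effect that could mislead you is either shared with the carrier cells or visible in a measurement already planned. Go ahead with the titration as designed.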